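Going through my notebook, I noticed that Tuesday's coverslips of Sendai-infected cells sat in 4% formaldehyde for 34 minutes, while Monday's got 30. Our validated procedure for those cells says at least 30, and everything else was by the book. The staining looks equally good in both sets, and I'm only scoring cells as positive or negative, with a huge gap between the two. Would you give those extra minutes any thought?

No. Your procedure specifies at least 30 minutes and both sets met that, so both count as properly inactivated. Much longer fixation can mask some epitopes or raise background, but four extra minutes won't affect a clear positive or negative call, and your staining bears that out.

Leave the actual times in your notebook and score both sets together. There's no deviation to report and nothing to repeat.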